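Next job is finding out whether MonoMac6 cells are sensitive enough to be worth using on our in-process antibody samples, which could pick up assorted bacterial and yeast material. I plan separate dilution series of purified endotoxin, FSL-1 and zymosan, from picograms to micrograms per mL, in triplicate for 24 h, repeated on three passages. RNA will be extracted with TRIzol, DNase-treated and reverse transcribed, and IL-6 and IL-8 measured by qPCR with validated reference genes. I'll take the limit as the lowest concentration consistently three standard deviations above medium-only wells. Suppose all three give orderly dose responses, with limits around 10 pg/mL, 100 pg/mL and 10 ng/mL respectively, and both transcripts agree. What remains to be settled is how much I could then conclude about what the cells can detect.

I could conclude that the cells detect all three preparations in medium, down to about 10 pg/mL for endotoxin, 100 pg/mL for FSL-1 and 10 ng/mL for zymosan. Orderly curves, two agreeing transcripts and three passages make those credible working limits. They cover TLR4 stimulation, TLR2/6 stimulation and yeast wall material, although other organisms' components will differ in potency.

Real samples may contain several impurities together, so could shared adaptors such as MyD88 make one mask another? Near these limits, signalling is far from saturated, leaving little reason for competition. At concentrations high enough to saturate it, the sample would already be strongly positive. Additive or synergistic effects would make contamination easier to detect. Mixtures therefore shouldn't undermine a screen, although the signal won't identify the impurity or give its individual concentration.

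The cells are sensitive enough to take forward. Next I'll spike the actual antibody samples to establish recovery and a working dilution, then convert these limits to concentrations in the undiluted material.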